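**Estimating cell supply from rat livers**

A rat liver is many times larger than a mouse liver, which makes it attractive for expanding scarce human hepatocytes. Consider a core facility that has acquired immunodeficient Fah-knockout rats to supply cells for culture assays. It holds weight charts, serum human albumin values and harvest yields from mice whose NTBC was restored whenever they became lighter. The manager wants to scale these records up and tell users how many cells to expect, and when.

Yield depends first on keeping the host alive through months of repeated injury, and here mouse practice does not transfer. A mouse without NTBC lasts a month or two, whereas a rat lasts about a week and a half, often without a timely warning from its weight. Partial dosing only delays death. Each period of injury must therefore have a predetermined end.

Rats are kept on water containing 5 mg/L NTBC. A fortnight before transplantation, they receive 30 mg/kg retrorsine intraperitoneally to arrest host hepatocytes. One week later they enter an eleven-day cycle, **0.2 mg/L for seven days and 5 mg/L for four**. After another week, 2.5 million hepatocytes are delivered by the portal vein. Dated water changes continue until harvest. Falling weight or poor condition warrants early rescue or a humane endpoint, but good condition never warrants delay.

Tolerance is narrow: lengthening the injury to nine days forfeits roughly half the animals. A new colony should therefore be calibrated in small groups without grafts. The concentration is chosen first, to give marked injury with longer survival than withdrawal. The duration is chosen second, as the longest that survival, liver enzymes and fibrosis show to be repeatedly tolerable. Finally, Ki67 staining should confirm that cycling sets about 3% of host hepatocytes proliferating and that retrorsine suppresses this.

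Supply can then be estimated:

Cells = rats transplanted × fraction surviving × hepatocytes per liver × mean human fraction × isolation recovery.

Serum human albumin tracks progress, while the human fraction is measured by marker staining of entire sections from three lobes. Successful grafts may approach 2 mg/mL albumin and a third of the liver after about seven months. Others level off far lower.

These expectations rest on few animals, and the effect of timing alone is unmeasured. A facility should obtain each term from its own pilot before promising deliveries.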